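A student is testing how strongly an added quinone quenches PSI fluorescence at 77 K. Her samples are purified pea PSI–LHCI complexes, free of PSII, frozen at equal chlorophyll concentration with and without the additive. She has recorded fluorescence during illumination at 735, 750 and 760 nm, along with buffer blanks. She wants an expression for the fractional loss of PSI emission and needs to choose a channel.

The usual approach is to read PSI at its peak, which is flawed whenever PSII also emits into that channel. Whether that matters here follows from how the signals add.

After blank subtraction, the detector sees

F(λ) = FI(λ) + FII(λ).

Define γ as PSII's fraction of the signal at Fm. Variable fluorescence adds in the same way, so the measured Fv/Fm is

R(λ) = γ·RII + (1 − γ)·RI,

where RII and RI belong to the separate photosystems. In frozen leaves, PSII's slowly declining tail extends past the PSI band. Both γ and R therefore pass through a minimum near 750 nm, where one would detect PSI and correct for a fitted γ.

These complexes, however, contain no PSII. Hence FII = 0, γ = 0 and F = FI in all three channels. There is no tail to fit, and leaving the peak would only sacrifice signal.

She should use 735 nm as usual and calculate

Q = 1 − F735(with quinone)/F735(control),

averaging replicate samples frozen in the same geometry.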